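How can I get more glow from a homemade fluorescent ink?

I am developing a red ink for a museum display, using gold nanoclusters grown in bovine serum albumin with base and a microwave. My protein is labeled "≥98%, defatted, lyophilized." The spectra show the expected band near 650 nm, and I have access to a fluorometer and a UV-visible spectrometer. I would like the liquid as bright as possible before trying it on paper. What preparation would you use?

The word "defatted" on your label stands out. Albumin normally carries fatty acids, and these modestly improve cluster emission, perhaps by making the surroundings stiffer or less polar. Stripped albumin unfolds more readily, but that hardly helps when heat and alkali unfold both kinds to a similar extent.

Keep your high purity, which has the largest effect. Anyone wanting an additive-free recipe should buy non-defatted albumin of at least 98%. Your bottle can do better still with palmitic acid.

1. Combine 1 mL of 40 mg/mL albumin with 1 mL of 10 mM chloroauric acid and mix for 90 seconds.

2. Stir in 0.2 mL of 1 M NaOH for another 90 seconds. Heat at 150 W for 10 seconds, then leave for 20 minutes.

3. Immediately add 62 µL of palmitic acid dissolved at 15 mg/mL in ethanol. This supplies six molecules per albumin and should improve quantum yield by about a quarter. It can also go in before synthesis.

4. On your first run, replace step 3 with a dose check. Divide the batch into quarters and add 0, 2.6, 5.1 and 15.4 µL of stock for 0, 1, 2 and 6 equivalents. Bring every addition to 15.4 µL with ethanol.

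5. Refrigerate at 4 °C and compare portions of the same age. Undialyzed solutions are brightest around day four and fade by half in roughly a month, sooner with defatted protein.

6. Dilute, excite at 280 nm and integrate the red band, leaving out the protein's own emission. Use QY = QYr × (I/Ir) × (Ar/A) × (n/nr)². Here I is integrated emission, A is absorbance, n is refractive index, and r marks a reference such as tryptophan (QY 0.12).

This advice rests on one supplier and recipe, and larger doses have no established benefit. Check separately whether the gain survives drying on paper.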